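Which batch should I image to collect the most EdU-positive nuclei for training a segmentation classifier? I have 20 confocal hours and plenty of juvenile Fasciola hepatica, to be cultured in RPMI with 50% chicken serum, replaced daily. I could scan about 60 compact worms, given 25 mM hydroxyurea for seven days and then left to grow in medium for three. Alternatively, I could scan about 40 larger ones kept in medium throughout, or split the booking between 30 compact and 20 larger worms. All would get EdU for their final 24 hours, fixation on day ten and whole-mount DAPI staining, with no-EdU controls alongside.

Sixty worms beat forty only if each compact worm carries more than two thirds as many labelled nuclei as a larger one. So the choice turns on why the compact worms are small. Juvenile flukes grow through proliferation of their neoblast-like cells, which are the cells EdU labels, and hydroxyurea restricts growth by blocking their DNA synthesis. The saving in scan time therefore comes from suppressing the population you want to image.

The washout does count in their favour. EdU would be added two days after the drug is removed, so surviving cells could have resumed replication, and a partly synchronised rebound might even give a high labelled fraction. I would not expect blank specimens. But you need absolute numbers, and a week at 25 mM will have prevented several days of expansion and may have killed some dividing cells. Meanwhile, the untreated worms will have had ten days in serum-rich medium to build up that population. A rebound would have to make up much of this deficit during your particular labelling window, which is possible but seems the weaker bet.

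The larger worms could be harder to image at depth, though juveniles of this age should still be manageable as whole mounts, and your estimate of forty already allows for their size. The no-EdU controls cover background fluorescence. Prolonged replication stress could also alter nuclear size and shape, making treated worms less representative unless the classifier is meant for treated material.

Splitting the booking gives you the average of the two yields, so it cannot exceed the better batch. It would buy variety and some insurance, but your stated aim is the greatest number of positive nuclei. A pilot would mean raising and staining an extra treated batch to pursue at most a speculative gain.

Spend the twenty hours on the forty or so larger worms kept in medium throughout.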